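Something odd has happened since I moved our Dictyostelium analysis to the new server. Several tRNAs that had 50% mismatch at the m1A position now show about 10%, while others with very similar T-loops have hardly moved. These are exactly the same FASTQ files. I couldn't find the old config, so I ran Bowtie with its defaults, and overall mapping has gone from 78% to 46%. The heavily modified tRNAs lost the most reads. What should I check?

Check the mismatch allowance first, because the new alignment is almost certainly discarding modified reads. Bowtie 1 defaults to two mismatches in a 28-base seed and caps the summed quality scores at mismatched positions at 70, so three confident mismatches usually lose a read. In heavily modified tRNAs, the m1A mismatch tips reads over that limit, leaving mostly those with the reference base. Similar T-loops can behave differently because the other mismatches lie elsewhere.

The quickest test is to save unmapped reads with --un and realign them with Bowtie 2, starting with --very-sensitive-local -N 1 -L 12 --mp 4,2. For short reads, lower the threshold with --score-min G,10,6. If the rescued reads belong to the affected tRNAs and are rich in m1A mismatches, rerun every sample that way. Watch for soft clipping at position 58, which can also hide mismatches, and use end-to-end mode on well-trimmed reads if it occurs.

If that doesn't restore the numbers, check these in order:

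- Confirm that adapters, UMIs and untemplated end bases are still being removed, because leftovers use up the mismatch allowance.
- Make sure the reference contains mature tRNAs, with introns removed, CCA added and the extra 5′ G on histidine tRNA.
- Collapse identical gene copies and inspect mapping quality filters, since Dictyostelium's many duplicated tRNA genes produce multimapping reads.
- Use -B and a high -d limit in samtools mpileup, so mismatch-rich and deep positions are counted properly. This affects the percentages, though not the mapping rate.

If any old BAM survives, run samtools view -H on it before doing all this. Its @PG lines usually record the aligner version and exact command, which may give you the lost settings. Otherwise, mim-tRNAseq is a good fallback because it aligns with modifications in mind. Whichever you choose, reprocess the whole dataset together.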